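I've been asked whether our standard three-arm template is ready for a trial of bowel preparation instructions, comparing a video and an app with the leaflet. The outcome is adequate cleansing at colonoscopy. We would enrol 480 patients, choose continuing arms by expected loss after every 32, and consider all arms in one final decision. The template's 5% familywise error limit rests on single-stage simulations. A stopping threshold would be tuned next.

Those simulations describe groups that all fill up regardless of outcome. In the real plan, outcomes can close a group, and its numbers still count. Does that matter if the total stays the same? I'd like to think that the other groups just gain precision. But a rule seeking useful information will walk away from anything that seems decided, including a lucky streak. The streak then stays in the record undiluted, which is probably why this kind of dropping raises false positives.

We would have about eleven patients per arm at the first look. A bad patch for the leaflet could close that arm and make both alternatives look better for good. We might replace a perfectly adequate leaflet.

So I can't sign this off. Familywise error may exceed 5% before early stopping even enters the picture. I'll confirm that the single-stage design has enough power and some error to spare, then simulate dropping with equal cleansing rates and all 480 patients. I'll extend the first stage by 32 at a time until error meets the limit, and recheck power. Only then will I tune the stopping threshold, taking the largest value that meets both targets, and validate on 5,000 fresh trials per scenario.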